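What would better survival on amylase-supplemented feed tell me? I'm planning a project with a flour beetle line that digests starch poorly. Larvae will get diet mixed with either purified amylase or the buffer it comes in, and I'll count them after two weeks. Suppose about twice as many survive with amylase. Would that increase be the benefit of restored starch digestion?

It would show that the supplement helps, but it wouldn't tell you how much of the help comes from digesting starch. Your treatment also adds protein. In pectinase-null larvae of the leaf beetle Phaedon cochleariae, a little boiled enzyme or bovine serum albumin (BSA) partly rescues survival, possibly by acting as food or by encouraging feeding. That may not carry over to your species and diet, so check it.

Start with several vials on buffer and several on BSA at your intended amylase mass. Track survival and food eaten per live larva. If BSA helps, expect smaller gaps between treatments, and a gain at equal intake would favor nutrition over appetite.

Then run buffer, active amylase, boiled amylase and BSA together, with equal protein masses and identical diet preparation. Assay the boiled material, as some amylases tolerate heat well. Choose numbers for the smallest gap you care about, remembering that half the gap takes around four times the larvae. Report BSA minus buffer as the protein effect, and active minus boiled as the benefit of starch digestion.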